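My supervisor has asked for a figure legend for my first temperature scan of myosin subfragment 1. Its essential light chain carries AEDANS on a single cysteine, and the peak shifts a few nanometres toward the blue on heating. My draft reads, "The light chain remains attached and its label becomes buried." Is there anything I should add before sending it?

Hold that sentence until you know what a detached chain looks like. Leaving the heavy chain need not expose the label to water, and can itself move the peak several nanometres blueward.

Overlay unheated spectra of your labelled chain with and without heavy chain, then repeat the scan on the chain by itself. Should it peak further to the blue and stay there, write, "The shift probably reflects light-chain dissociation accompanying regulatory-domain unfolding." Should the two spectra coincide, dissociation is not a sufficient explanation. Include the overlay either way, because your site may behave differently from others.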